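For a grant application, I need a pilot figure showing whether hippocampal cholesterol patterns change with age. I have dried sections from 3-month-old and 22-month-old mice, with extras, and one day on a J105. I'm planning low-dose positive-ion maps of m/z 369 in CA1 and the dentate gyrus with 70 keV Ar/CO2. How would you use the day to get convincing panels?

Your targets are grey matter. In dried mouse brain under these conditions, Ar/CO2 leaves cerebellar grey matter almost black and, although gentler, gives less m/z 369 than 40 keV C60. Your hippocampal panels could look falsely empty. C60 varies between labs and can lose grey matter as well, so ask for water clusters.

Spend the first hour imaging neighbouring fresh cortex on an extra section with water and Ar/CO2, at equal dose in positive mode. If water leads by much more than the areas vary, Ar/CO2 is under-detecting. Devote the remaining time to imaging both ages with water.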